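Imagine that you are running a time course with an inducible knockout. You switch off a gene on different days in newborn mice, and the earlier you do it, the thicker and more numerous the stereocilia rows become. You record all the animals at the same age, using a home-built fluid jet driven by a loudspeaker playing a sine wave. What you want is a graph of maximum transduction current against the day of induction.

A jet reveals only the channels in the rows that it manages to deflect. Your most misshapen bundles may move worst, so the error can change along your time axis and flatten a real trend. Why not turn up the loudspeaker? Because those rows can come apart before you have recruited them all, and then you have destroyed what you came to measure.

So choose a gentle amplitude, where the current has levelled off and the bundle holds together. Play a short burst, push steadily toward the tallest row, and play the same burst again. Check that your speaker can actually sustain that push. Begin at about a quarter of the sine wave's peak, and edge the push upward until the second response stops climbing, watching the bundle throughout. Use identical timing in every group.

Now divide response two by response one, peak to peak. If you get more than one, the sine wave was probably leaving current behind. Plot the largest reproducible current, with the ratio alongside. We have little evidence on how widely this works, so leave out the push sometimes and see whether the gain goes too.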